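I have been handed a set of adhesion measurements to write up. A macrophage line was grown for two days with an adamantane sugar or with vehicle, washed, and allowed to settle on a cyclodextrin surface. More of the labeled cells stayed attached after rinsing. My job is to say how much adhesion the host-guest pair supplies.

Those living macrophages spent two days with adamantane, which can itself activate them. In RAW 264.7 cells, labeling raises CD11b and brings CD86 and F-actin near lipopolysaccharide-induced levels, without nitric oxide. My difference may therefore include general stickiness. The evidence covers only that line, so I will measure these markers in ours without cyclodextrin, comparing vehicle, the full reagent, free amantadine and the parent sugar ManNAc. A response to amantadine but not ManNAc implicates the tag. I will estimate recognition within one labeled batch, as adhesion to cyclodextrin minus adhesion to the unmodified surface.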